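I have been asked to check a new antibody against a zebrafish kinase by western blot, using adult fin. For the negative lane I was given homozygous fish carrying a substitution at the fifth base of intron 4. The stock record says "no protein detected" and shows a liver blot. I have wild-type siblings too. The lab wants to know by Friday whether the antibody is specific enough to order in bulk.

What would I conclude if the mutant lane had a band? I would be tempted to reject the antibody, but these fish still have every coding exon. Position +5 lies outside the two nearly invariant donor bases, so some normal splicing may survive, and a blank in liver does not settle what fin makes. Mouse Atchoum is the warning here, since it is described as lacking GCN2 in macrophages yet makes it in fibroblasts. I should plan for a band, possibly a faint one.

I therefore need fin from a validated deletion line, run on one membrane with wild-type and splice-mutant fin. I will also check whether skipping exon 4 preserves the frame and epitope. At about 0.11 kDa per codon, a short skip could look full-sized.

If the band disappears only in the deletion, the antibody is detecting residual kinase, and I can estimate the fraction by dividing the mutant's loading-normalized signal by the wild type's. A band in all three lanes suggests cross-reactivity. I will request the deletion tissue today, because the purchase decision may depend on it.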